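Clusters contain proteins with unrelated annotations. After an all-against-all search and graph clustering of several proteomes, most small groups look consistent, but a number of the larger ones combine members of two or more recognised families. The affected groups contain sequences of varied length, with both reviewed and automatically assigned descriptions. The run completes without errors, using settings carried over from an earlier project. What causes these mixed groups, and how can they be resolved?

The likeliest cause is multidomain proteins linking otherwise unrelated families through a shared domain, especially given the varied lengths. Filter the hits to require about 70 to 80% alignment coverage of both sequences and an E-value of 1e-5 or lower, then recluster. This will exclude some fragments, which can be assigned afterwards using family profiles.

Next, the inherited settings may be too permissive. Connected components can merge families through a single link, so use MCL and compare inflation values of 1.5, 2, 3 and 4, choosing the lowest that separates known families. Low-complexity regions and coiled coils can also create false links, so check that masking and composition correction are enabled. Finally, some groups may be sound, with misleading automatic descriptions or different names for related proteins.

To distinguish these, run five to ten mixed groups through InterProScan and view their networks coloured by domain architecture. A few long proteins joining separate groups indicate fusions or faulty gene models. Dense groups joined by weak, full-length hits indicate loose clustering, while hits confined to repetitive regions indicate a masking problem. Uniform architecture with agreement among reviewed entries points to annotation errors.

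If mixing persists, split the sequences into domains and cluster those, or build trees for groups that are homologous throughout. Reclustering only the affected groups avoids fragmenting the good ones.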